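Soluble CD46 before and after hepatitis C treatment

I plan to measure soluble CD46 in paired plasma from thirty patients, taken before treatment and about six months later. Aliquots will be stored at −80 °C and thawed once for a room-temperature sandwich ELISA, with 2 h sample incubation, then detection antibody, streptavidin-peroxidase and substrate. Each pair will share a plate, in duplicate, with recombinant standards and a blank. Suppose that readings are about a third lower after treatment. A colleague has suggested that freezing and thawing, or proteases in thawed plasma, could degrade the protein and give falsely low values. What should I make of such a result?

Let's ask what degradation would have to do to produce this pattern. It would need to remove about a third more signal from the later samples than from their partners. Yet both are thawed once and incubated on the same plate, so any shared fractional loss cancels in the ratio. The pretreatment samples also spend six months longer in the freezer, so storage damage would lower the baseline and shrink the apparent fall.

Could proteases act differently after treatment? We would need substantial cleavage within a couple of hours, in plasma rich in protease inhibitors, of a protein built largely from compact, disulfide-bonded domains. That activity would also have to rise as the liver inflammation settles. This is unlikely, and one thaw from −80 °C is mild handling.

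We should therefore read the result as a real fall of about a third in circulating soluble CD46, assuming that blood was collected and processed alike at both visits. It would fit reduced shedding as liver injury subsides, although a before-and-after comparison alone cannot establish that mechanism. Your colleague's concern does not call for a change of plan.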